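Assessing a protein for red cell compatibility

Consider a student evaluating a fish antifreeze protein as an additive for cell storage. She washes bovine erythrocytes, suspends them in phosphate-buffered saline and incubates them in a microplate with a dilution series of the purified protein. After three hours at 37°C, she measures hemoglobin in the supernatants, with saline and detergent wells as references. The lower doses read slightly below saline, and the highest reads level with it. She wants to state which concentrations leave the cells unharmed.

Hemoglobin in these supernatants comes from two sources: lysis caused by the sample and lysis that occurs during handling and incubation. Washing removes protective plasma proteins, so the second source can be appreciable in saline. Adding protein can reduce it, probably by coating plastic and stabilizing membranes, although the mechanism is unsettled.

The student's low readings hint at such protection. Her highest dose may combine a reduced background with real damage, which saline subtraction would score as zero.

The appropriate zero is an inert protein in identical buffer. She should pair every dilution with equimolar bovine serum albumin (BSA), also matching by mass if the proteins differ greatly in size. With A denoting absorbance, the calculation is:

Percent hemolysis = 100 × (A_sample − A_BSA) / (A_detergent − A_BSA).

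Saline wells stay on the plate and are reported separately, since their excess over BSA reveals the bias under her conditions. A slight signal above BSA needs support from a dose response and a second inert protein, as her additive might simply be a poorer protectant.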